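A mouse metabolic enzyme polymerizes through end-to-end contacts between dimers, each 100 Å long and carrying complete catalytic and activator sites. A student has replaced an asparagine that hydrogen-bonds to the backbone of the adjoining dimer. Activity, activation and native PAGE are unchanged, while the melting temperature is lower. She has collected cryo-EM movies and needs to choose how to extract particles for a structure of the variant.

Let f be the fraction of dimers in filaments. The measured specific activity is v = f × a + (1 − f) × b, where a and b are the activities of assembled and free dimers. When a and b are similar, f cancels, with or without activator. Normal activity then permits even f near zero.

A gel reports the species that persist during electrophoresis, so it does not fix f on a grid either. Yet a tracer's useful yield is proportional to f.

Since f depends on contact strength, the altered asparagine is the relevant clue. A negative ΔTm, meaning variant minus wild-type melting temperature, supports it, although weaker domain folding gives the same sign.

She should therefore first seek the fraction 1 − f, which may be nearly everything. That means blob-picking 100 Å particles in 150–200 Å boxes, adding a larger pick for pairs, and applying no helical symmetry.

This argument cannot predict f, and imaging support is sparse. She should compare micrographs and reference-free classes with identically prepared wild type, adding tracing if the variant shows filaments.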